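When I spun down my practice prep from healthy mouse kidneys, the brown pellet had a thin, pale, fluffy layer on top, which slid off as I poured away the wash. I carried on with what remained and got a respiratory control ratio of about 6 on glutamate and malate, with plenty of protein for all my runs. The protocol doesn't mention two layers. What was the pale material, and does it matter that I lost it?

That was almost certainly the "fluffy layer", and losing it is a good thing. It is mostly broken or swollen mitochondria mixed with light membranes, such as endoplasmic reticulum and, in kidney, brush border fragments. These pack loosely above the dense brown pellet of intact mitochondria, and many protocols remove them deliberately because they add protein but little coupled respiration.

A respiratory control ratio of about 6 on glutamate and malate is good for mouse kidney, and you had plenty of protein, so there is nothing to fix.

Just remove the layer the same way each time, since keeping variable amounts will shift your rates per milligram. If it doesn't slide off by itself, swirl a little cold isolation buffer gently over the pellet and draw it away. If you move on to injured kidneys, the layer may be thicker, so note its size and record mitochondrial protein yield per gram of tissue.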